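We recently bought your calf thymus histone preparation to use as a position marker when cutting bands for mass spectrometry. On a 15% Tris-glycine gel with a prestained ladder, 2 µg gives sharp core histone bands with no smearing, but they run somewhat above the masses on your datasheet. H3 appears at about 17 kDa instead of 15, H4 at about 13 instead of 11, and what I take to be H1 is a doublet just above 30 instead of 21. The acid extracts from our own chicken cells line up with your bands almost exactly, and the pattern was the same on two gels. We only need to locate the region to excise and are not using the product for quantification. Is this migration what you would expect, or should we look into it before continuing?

Yes, that migration is expected, and you can carry on. Histones are very basic, so they run more slowly in SDS gels than their true masses predict. H1 shows this most strongly, and its doublet is consistent with the usual mixture of variants. Sharp, reproducible bands that match your chicken extracts make the preparation a suitable position marker.

When cutting, follow the histone bands rather than the ladder:

- For all four core histones, excise from just below H4 to just above H3, roughly 10 to 20 kDa.
- If you want H1, take a separate slice around the doublet.

Leave an empty lane between marker and samples and use a clean blade, because many calf and chicken histone peptides are identical and carryover would be indistinguishable.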